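High-vacuum drying, even without heat, slows the wetting of uncrosslinked gelatin microbeads and delays their gelation when they are mixed with water between two syringes. Expect a water droplet to take roughly six times as long to soak into vacuum-dried powder as into air-dried powder, which absorbs it in about a second. Removing solvent under high vacuum can therefore make a good formulation look weak. For immediate mixing, air-dry the beads.

Vacuum-dried beads stiffen more slowly because they hydrate more slowly, and they remain able to gel. After an hour in water, vacuum-dried and air-dried beads mix to comparable stiffness. Why vacuum slows wetting is unknown.

1. Spread the solvent-washed beads thinly in a ventilated place. Dry them for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity.
2. Seal them without a finishing vacuum step. If residual solvent matters for your application, measure it separately.
3. Load 400 mg of beads into one syringe and 1.6 mL of deionized water into another. For beads already dried under vacuum, instead combine the beads and water in one syringe and rest them for 60 minutes at room temperature.
4. Expel trapped air, connect the syringes and mix at 25 °C for 100 back-and-forth cycles at one cycle per second.
5. Immediately measure the storage modulus with parallel plates at 25 °C, 1 Hz and 0.5% strain.

Hold cycle count, trapped air, soaking time and bead size constant when comparing batches. Expect beads around 30 µm across to give a gel several times softer than beads around 13 µm after 150 cycles. That is not a like-for-like comparison of size, because batches emulsified at different stirring speeds also differ in their spread of sizes, which could contribute.

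The drying effect is known to hold for uncrosslinked porcine type A gelatin beads dried at 0.001 Torr and 25 °C for 24 hours, then mixed at 20 wt% in deionized water. Check before relying on it with other gelatins or crosslinked beads, and before assuming that moderate vacuum or freeze-drying is harmless. For those cases, split one batch between air drying and your usual method, time the absorption of a 20 µL droplet on each, and compare stiffness with and without the 60-minute soak. A lag that disappears with soaking means slow hydration, one that persists suggests a lasting change, and no lag means you can keep your method.

Vacuum drying remains fine for stiffness when your workflow already includes an hour in water before mixing. By default, air-dry beads for immediate mixing, and soak vacuum-dried beads for an hour first.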